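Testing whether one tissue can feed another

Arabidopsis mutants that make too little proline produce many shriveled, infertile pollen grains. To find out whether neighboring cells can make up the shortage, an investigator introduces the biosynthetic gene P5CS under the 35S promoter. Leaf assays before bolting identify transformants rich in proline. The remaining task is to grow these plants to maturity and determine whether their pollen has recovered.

Most people would first try plain watering, since salt can injure pollen. Yet this transgene can fall silent around flowering, so the pollen may never be offered extra proline. Culling affected lines can eliminate the whole collection.

Instead, apply 100 mM NaCl twice a week from the start of flowering until the work ends. This can return floral proline to roughly normal. Keep treated and untreated sets of wild type, mutant and transformant, because salt also induces native P5CS1.

The treatment has limited support and an unknown mechanism, so assay three or more inflorescence samples per group. A negative result counts only if treated transformants clearly surpass treated mutants and come near untreated wild type.

Using flowers formed under treatment, assess pollen shape and mutant allele transmission in crosses onto wild type. Reduce the dose if wild-type pollen suffers, and confirm with promoter-GUS that the expression pattern is unchanged. Include a pollen-specific positive control and a tapetum driver before judging all neighboring tissues. Lines whose flowers retain high expression and proline need no salt.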